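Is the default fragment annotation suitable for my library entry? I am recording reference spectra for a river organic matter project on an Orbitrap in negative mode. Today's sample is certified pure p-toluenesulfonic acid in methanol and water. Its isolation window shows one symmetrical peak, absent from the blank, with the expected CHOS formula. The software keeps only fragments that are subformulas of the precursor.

Yes, keep the default. That filter causes trouble in complex mixtures, where an apparently single CHOS peak can include unresolved phosphorus or halogen compounds whose telltale losses get thrown away. You are infusing one certified compound of known composition, and the blank shows no background at that mass, so there is no uncertain formula to audit. Check the calibration, annotate the fragments within your normal mass tolerance using the precursor's atom counts as upper limits, and save the entry with its polarity and collision energy.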